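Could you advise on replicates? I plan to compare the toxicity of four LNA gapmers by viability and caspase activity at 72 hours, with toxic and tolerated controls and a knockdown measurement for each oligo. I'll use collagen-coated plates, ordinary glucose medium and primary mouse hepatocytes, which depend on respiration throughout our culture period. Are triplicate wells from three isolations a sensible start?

Most people would worry about uptake, but your knockdown measurements cover that.

I looked harder at the generous medium, because damage can go unnoticed when cells have no need of the damaged part. Hepatoma cells in glucose can largely withstand a hepatotoxic gapmer, probably by living on glycolysis. They show much clearer death over two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂.

That escape requires cells that can manage without respiration, and yours already depend on it. Go ahead in your usual medium. Normalize to untreated wells from the same isolation, average the triplicates, and treat the three isolations as your independent replicates.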